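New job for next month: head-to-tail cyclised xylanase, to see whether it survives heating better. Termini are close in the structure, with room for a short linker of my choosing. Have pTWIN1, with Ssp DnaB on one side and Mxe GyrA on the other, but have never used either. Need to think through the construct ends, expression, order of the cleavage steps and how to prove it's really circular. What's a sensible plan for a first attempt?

I'd put the xylanase between both inteins, so that DnaB cleavage exposes an N-terminal cysteine and GyrA supplies the C-terminal thioester it attacks. Use the SapI sites to avoid unwanted residues, and omit the signal peptide and stop codon. Add a glycine and serine linker with a little slack, often four to six residues in total. Make a linear control with the same linker too.

End the linker with glycine directly before GyrA. It ligates quickly and tends to resist cleavage in the cells better than the often recommended lysine, arginine or glutamine. Its thiol cleavage can be sluggish in some constructs, so check in a small prep first. Avoid aspartate there, which causes premature cleavage, and proline, which blocks cleavage.

Grow ER2566 or BL21(DE3) to an OD of 0.6, then induce with 0.3 mM IPTG overnight at 15 °C. Check for soluble, intact precursor, since DnaB often cleaves in the cells. That material can still bind through the GyrA tag and may cyclise. Lyse and load cold in 20 mM Tris, 500 mM NaCl, pH 8.5, without reducing agent, using about 10 mL of chitin resin per litre of culture.

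Cleave DnaB first by switching to pH 7 overnight at room temperature. Wash, then flush in 200 mM MESNA in strongly buffered HEPES at pH 7.4 and leave overnight at room temperature. Cyclisation follows spontaneously. Avoid DTT here, as its thioester ligates poorly. Run resin from each stage on a gel, and give any sluggish step another day.

Intact mass should be 18 Da below the hydrolysed linear form, and the circle often runs faster on a reducing gel. The real proof is MS/MS of a peptide spanning the new junction. If you get mostly linear protein, lengthen the linker, and if you get oligomers, load the resin more lightly. Split Npu DnaE cyclisation inside the cells is a good fallback.

For the comparison, heat both forms for ten minutes across a temperature range, cool and assay residual activity. Measure melting temperatures too, since cyclisation may mainly improve refolding, and include a little TCEP to prevent dimers unless the enzyme needs a disulfide.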